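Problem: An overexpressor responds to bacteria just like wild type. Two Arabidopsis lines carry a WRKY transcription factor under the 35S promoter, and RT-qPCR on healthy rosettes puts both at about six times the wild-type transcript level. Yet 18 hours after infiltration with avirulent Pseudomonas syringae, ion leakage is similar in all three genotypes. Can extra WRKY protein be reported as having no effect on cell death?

Possible cause: The lines may have lost their advantage during the assay. In infiltrated leaves, 35S output can fall, persist or rise within a day. Infection may also induce the native gene until wild type catches up. Healthy rosettes can therefore mislead in either direction.

Remedy:

1. Repeat with both lines and wild type, including untreated plants and time-matched mocks.
2. At 18 hours, and any other scoring time, divide the infiltrated leaves between leakage and expression assays.
3. Measure transcript and protein with assays that detect both native and transgenic products. Use references shown to be stable during infection, never another 35S reporter.
4. Divide the infected transgenic level by the infected wild-type level. This is the ratio that establishes overexpression.
5. Divide the infected transgenic level by the mock transgenic level to find how much expression is retained.

Interpretation: Report that extra protein had no effect only if extra protein was present. Evidence for a decline is thin, and laboratories disagree for unknown reasons, so establish what your own construct does.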